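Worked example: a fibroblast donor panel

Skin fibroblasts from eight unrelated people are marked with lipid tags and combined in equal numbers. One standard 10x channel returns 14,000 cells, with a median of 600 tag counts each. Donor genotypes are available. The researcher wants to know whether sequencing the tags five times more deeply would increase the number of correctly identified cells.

The answer depends on the caller. Under HTODemux or GMM-Demux the number may fall, since excess depth can turn correct singlet calls into false doublets. This library already exceeds the usual requirement of about 100 counts, so unless it is noisy, the better investment is reanalysis with demux_tags or deMULTIplex2.

Establish the expected result first. Loading gives D = 14 × 0.8% = 11.2%. With donor shares p, tags should reveal D × (1 − Σp²), or 9.8%.

Run a preferred caller alongside HTODemux on a fixed set of cells, at full depth and at several fractions between 0.1% and 50%, sampled three times each. Score precision and recall against a consensus of genotype demultiplexers. Doublets that accumulate beyond 9.8% and contain one genome indicate overcalling. No universal optimum is known and the evidence remains slight, so retest after any new sequencing.

Finally, inspect the replacement for opposite failures. Too few doublets can mean mixed droplets were accepted, as with hashSolo or lenient hashedDrops settings. Excess unassigned cells are the risk with hashedDrops defaults.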